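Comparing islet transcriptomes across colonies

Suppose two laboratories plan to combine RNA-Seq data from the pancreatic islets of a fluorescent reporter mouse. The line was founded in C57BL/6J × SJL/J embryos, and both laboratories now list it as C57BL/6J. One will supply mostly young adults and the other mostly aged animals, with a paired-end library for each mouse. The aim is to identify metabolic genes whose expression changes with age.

Establish each animal's Nnt genotype before merging the data. C57BL/6J lacks part of this mitochondrial redox gene, but a line with mixed founders need not share the deletion. In Jackson-derived K18-hACE2 mice, whole cohorts can express the supposedly missing exon 9. A similar difference between these colonies could pass for ageing.

Take exons 2 and 9 from a full-length Nnt transcript. For each mouse, count read pairs with an exact 31-base match to each exon, scoring a pair once if either mate matches. Clear support for both indicates an intact allele, while ample exon 2 alone indicates homozygous deletion.

A zero requires adequate depth. Multiply the mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, and halve the product to allow for heterozygosity. The result should comfortably exceed five. Use DNA to resolve shallow samples and to confirm the allele and zygosity wherever exon 9 appears.

Finally, tabulate genotype against laboratory and age. If it varies independently, include it as a covariate. If it tracks age, report the comparison as confounded.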